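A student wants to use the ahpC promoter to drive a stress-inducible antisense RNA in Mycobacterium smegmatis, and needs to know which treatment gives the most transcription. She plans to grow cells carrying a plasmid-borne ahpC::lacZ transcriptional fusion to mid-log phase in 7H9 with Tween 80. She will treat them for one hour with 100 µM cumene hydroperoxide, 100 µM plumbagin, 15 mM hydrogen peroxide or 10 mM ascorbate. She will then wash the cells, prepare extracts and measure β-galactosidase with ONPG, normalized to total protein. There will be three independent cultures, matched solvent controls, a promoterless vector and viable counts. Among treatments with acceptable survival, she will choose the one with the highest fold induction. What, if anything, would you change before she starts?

The product she eventually wants is an RNA, while her assay needs that RNA to be translated into a working enzyme during an hour of oxidative stress. So the ranking holds only if all four treatments affect those later steps about equally.

Carryover into the ONPG reaction worries me little, since washing should remove the plumbagin colour and residual reductant. Tween is common to every culture, solvents are controlled, and plasmid copy number is unlikely to shift much in a fraction of a generation. Ascorbate will react with the iron and copper in 7H9 to make peroxide, but that is a legitimate way to induce, provided the stock is neutralized. If her supplement contains catalase, it will blunt both that treatment and hydrogen peroxide, so she should use plain albumin, dextrose and salt.

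The harder problem is what the oxidants do inside the cell. Hydrogen peroxide at 15 mM could stall translation and damage existing proteins, while plumbagin drains reducing power and can react with thiols. A cell might therefore make plenty of lacZ message and very little active enzyme. Washing cannot restore protein that was never made, and total protein mostly reflects growth before treatment. Viable counts would miss this too, because stalled cells can recover on the plate. The promoterless vector only shows background. She could end up choosing the treatment kindest to translation and discarding the best one for an antisense RNA.

I would keep the cultures and treatments, but rank them by lacZ transcript measured by RT-qPCR, stabilizing samples immediately at twenty and sixty minutes. Among treatments with acceptable survival, she should choose the highest transcript level relative to 16S rRNA across those samples. She should include controls without reverse transcriptase, since plasmid DNA will amplify too. I am confident that this better answers her question, although it is only a risk that the enzyme would have picked the wrong winner.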